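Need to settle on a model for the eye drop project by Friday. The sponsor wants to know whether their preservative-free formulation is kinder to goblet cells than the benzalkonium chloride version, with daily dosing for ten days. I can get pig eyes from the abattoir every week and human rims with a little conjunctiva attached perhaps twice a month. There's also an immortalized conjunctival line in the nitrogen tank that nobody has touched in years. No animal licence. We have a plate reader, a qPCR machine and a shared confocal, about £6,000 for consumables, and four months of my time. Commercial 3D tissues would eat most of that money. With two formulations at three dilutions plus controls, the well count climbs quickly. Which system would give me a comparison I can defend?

I'd use fresh pig conjunctiva as full-thickness explants, with human rims for confirmation. Pig tissue gives you native goblet cells and enough independent animals. Skip the immortalized line, since these generally make few true goblet cells.

The main risk is that explants lose goblet cells or mucin production on their own, so spend three weeks piloting. Culture 6 mm punches from the same forniceal region, epithelium up at the air-liquid interface, then count goblet cells and run MUC5AC qPCR on days 0, 5 and 10. Human outgrowths can still stain after production has largely stopped, and pig punches might too. Ask for unscalded eyes with lids attached. If either measure falls badly in untreated tissue, agree a shorter course with the sponsor. Primary pig outgrowths are a fallback only if they pass the same checks against fresh tissue.

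Run at least six pigs, each supplying all eight conditions: your six treatments, saline and benzalkonium chloride alone. Duplicates make 96 explants, with the pig as your statistical unit. Start with neat, 1:3 and 1:10 drops for five minutes daily, then rinse, diluting further if the pilot shows wholesale killing.

Make blinded goblet cell counts per millimetre on Alcian blue/PAS sections your primary endpoint, agreed in writing beforehand, and keep half of each punch for qPCR. Add keratin 7, MUC5AC and TUNEL staining to help distinguish emptied cells from dead ones. Get a sectioning quote now, as it could be your biggest cost, and save the human tissue for both formulations at one informative dilution.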